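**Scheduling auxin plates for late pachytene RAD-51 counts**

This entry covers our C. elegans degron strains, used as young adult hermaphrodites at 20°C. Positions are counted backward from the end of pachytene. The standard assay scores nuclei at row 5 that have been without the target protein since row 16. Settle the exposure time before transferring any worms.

1. Assign each stretch its own speed, because nuclei decelerate: roughly 1.2 rows/hour before row 20, 0.79 until row 12, and 0.57 afterward.
2. Where possible, substitute speeds from locally photoconverted H2B::Dendra2 nuclei (rows moved ÷ hours), because these defaults rest on small samples without auxin.
3. Divide each stretch by its speed and sum: 4/0.79 + 7/0.57 ≈ 17 hours. Budgeting an hour per row would end treatment about a third too soon.
4. Add your strain's degradation time, because nuclei keep moving while the protein disappears.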